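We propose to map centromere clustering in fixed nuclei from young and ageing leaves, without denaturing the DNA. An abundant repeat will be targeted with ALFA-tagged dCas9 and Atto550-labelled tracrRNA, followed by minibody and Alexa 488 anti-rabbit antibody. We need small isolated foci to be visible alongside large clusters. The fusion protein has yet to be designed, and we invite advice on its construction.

The open design decision sets how many detectors each bound probe can recruit. In amplification by repeated sites, neither the most cautious design nor the most ambitious is necessarily best. Short arrays offer little room for bulky detectors, whereas long ones may compromise the protein that carries them. Where the balance falls is particular to each system.

In this proposal, a dim or high-background dCas9 stain would lose the small foci first and keep the large clusters. The centromeres would then appear more clustered than they are, which bears directly on your question.

Please specify six ALFA tags at each terminus, followed by a C-terminal histidine tag. With your detection scheme, signal increases almost proportionally from three to twelve copies, so this gives about twice the brightness of three at each terminus. Twelve at each terminus produce weaker labelling and more background, possibly by impairing dCas9. The evidence is narrow, and totals between twelve and twenty-four are untested, so describe your layout as the best tested one. Five-residue glycine-serine linkers will match that construct, but add no measurable signal and cannot replace copies. Before scoring clusters, titrate both antibodies against a no-guide control and confirm that green foci coincide with red ones.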